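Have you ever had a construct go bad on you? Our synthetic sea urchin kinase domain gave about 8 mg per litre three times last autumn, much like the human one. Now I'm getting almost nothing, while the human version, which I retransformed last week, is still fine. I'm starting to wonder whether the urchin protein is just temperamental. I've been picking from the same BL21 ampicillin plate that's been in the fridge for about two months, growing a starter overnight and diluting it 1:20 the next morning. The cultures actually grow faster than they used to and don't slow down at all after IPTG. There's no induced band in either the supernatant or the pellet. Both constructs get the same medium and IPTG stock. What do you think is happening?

I don't work at a bench, but this is a classic sign of cultures being overtaken by cells that have lost the plasmid or stopped expressing it. Three good preps argue against a temperamental protein, and your human construct has just had the benefit of retransformation.

Old ampicillin plates lose selection, and a 1:20 dilution of overnight starter carries over enough beta-lactamase to destroy the fresh antibiotic quickly. Cells freed from making a kinase then win, hence the faster growth.

- Retransform BL21 with your original verified plasmid, avoiding DNA recovered from the old plate.
- Use fresh plates and medium with 100 µg/mL carbenicillin, adding 0.5 to 1% glucose to plates and starters to limit leaky expression.
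- Grow a short starter, resuspend it in fresh medium and dilute at least 1:100.
- Test three colonies for induction before scaling up, and freeze an uninduced glycerol stock of the best.

To confirm the cause, plate a diluted failing culture with and without ampicillin. Far fewer colonies on ampicillin means plasmid loss, while similar counts suggest a mutant that no longer expresses. Retransformation should fix either.

If fresh transformants also fail, sequence the plasmid stock. If expression returns but fades again, switch to a pLysS strain or a kanamycin vector.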